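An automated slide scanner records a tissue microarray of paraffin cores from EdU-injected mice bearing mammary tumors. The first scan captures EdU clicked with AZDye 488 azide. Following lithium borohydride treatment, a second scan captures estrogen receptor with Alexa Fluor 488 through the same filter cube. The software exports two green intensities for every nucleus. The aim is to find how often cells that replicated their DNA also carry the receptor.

The natural first move is to threshold both columns and count the overlap. Consider, though, what reaches the camera.

At matched settings, the first scan measures I₁ = B + E, where B is background and E is EdU fluorescence. The second measures I₂ = B + rE + M, where r is the fraction surviving treatment and M is receptor signal.

Thresholding I₂ assumes that r is near zero. That holds for Alexa Fluor 488 on antibodies, but clicked AZDye 488 withstands repeated borohydride. Thus rE alone can exceed the threshold, precisely in the nuclei being counted.

No established value exists for r. Measuring it requires a scan before restaining, giving r = (post-bleach intensity − B) / (I₁ − B). The two exported columns cannot separate rE from M.

The solution is to eliminate rE on another array section. Either detect the receptor in far red, or image it in green, bleach, confirm darkness and click afterward, which borohydride pretreatment permits. Finally, omitting the antibody on a neighboring section sets M to zero, so the share of EdU-positive nuclei passing threshold estimates the false-positive rate.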